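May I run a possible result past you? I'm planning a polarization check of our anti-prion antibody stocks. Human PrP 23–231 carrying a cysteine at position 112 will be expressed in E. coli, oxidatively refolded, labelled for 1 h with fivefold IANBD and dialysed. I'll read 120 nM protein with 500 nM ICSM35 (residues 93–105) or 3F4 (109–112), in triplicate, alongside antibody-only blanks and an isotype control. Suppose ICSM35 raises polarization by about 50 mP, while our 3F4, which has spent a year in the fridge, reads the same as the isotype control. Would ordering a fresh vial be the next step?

No, I wouldn't order one yet, because a fresh vial would very probably read the same. Let me think about where your dye sits. 3F4 recognises residues 109–112, which are Met-Lys-His-Met in human PrP, and Met112 is a key part of that epitope. You have replaced it with cysteine and then attached NBD to it. Even perfectly good 3F4 should bind that poorly, if at all.

Could the whole probe be bad instead? The 50 mP rise with ICSM35 says that the protein is labelled, that its neighbouring epitope is accessible and that the assay can detect an antibody binding. That points to a local loss of the 3F4 site, so the result tells you nothing about the year in the fridge, which IgG often tolerates well.

I'd test the old vial by ELISA or dot blot against wild-type human PrP, with your labelled mutant alongside. If it binds wild type at the usual dilution, keep it. For a polarization check, move the cysteine well clear of both epitopes.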